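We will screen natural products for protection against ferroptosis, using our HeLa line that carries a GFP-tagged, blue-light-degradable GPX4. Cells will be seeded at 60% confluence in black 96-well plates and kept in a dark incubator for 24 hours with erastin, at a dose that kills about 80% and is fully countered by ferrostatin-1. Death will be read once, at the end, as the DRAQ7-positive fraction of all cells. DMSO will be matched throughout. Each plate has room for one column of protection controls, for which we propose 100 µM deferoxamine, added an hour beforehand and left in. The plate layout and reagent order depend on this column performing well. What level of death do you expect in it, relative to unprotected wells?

Erastin blocks cystine uptake, draining glutathione until GPX4 can no longer keep lipid peroxides down. Full rescue by ferrostatin-1 tells me that the 80% death at this dose depends on lipid peroxidation, with little room for a separate toxic mechanism. Deferoxamine removes the available iron that drives that chemistry, so it should protect strongly.

The degradable GPX4 could complicate matters if the cells saw much blue light. However, they spend the 24 hours in darkness, and illumination during a single final read comes too late to cause appreciable membrane rupture. Any weakness caused by the tag is already reflected in the erastin dose for this line.

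Deferoxamine enters cells slowly, largely through endocytosis, which makes me consider whether an hour is enough. But glutathione depletion itself takes hours, and the chelator stays in throughout. At 100 µM it also greatly exceeds the iron in ordinary serum-containing medium.

Could the control itself kill? Iron starvation stalls DNA synthesis and can eventually cause apoptosis, but in HeLa at about 24 hours I expect mainly slower growth. That would look like poor rescue in an ATP or cell-number assay. Here the readout is the fraction of permeable cells, so arrested but intact cells still score as alive. The iron complex should not interfere with far-red DRAQ7 fluorescence, and density and DMSO are shared with the unprotected wells.

I expect roughly 10 to 15% DRAQ7-positive cells in the deferoxamine column, against about 80% without protection, so around one sixth as much death and only modestly above the untreated background. I would keep the proposed layout and order the deferoxamine, taking the single precaution of preparing its stock fresh because it deteriorates in solution. The exact percentage is an estimate from the mechanism, but I am quite confident that the separation will be wide enough for a dependable protection control.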